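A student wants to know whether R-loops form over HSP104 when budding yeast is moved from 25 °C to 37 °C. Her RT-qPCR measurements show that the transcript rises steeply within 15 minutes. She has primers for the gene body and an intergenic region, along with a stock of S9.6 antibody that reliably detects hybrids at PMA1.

Most people would first precipitate purified DNA with S9.6 (DRIP). However, DRIP can miss newly induced hybrids even when PMA1 scores well, probably because they fall apart during unfixed extraction. The student should instead crosslink tagged RNase H1 to its targets inside cells, a method called R-ChIP.

She grows strains carrying tet-off FLAG-RNase H1 or empty vector, withdrawing doxycycline 16 hours before harvest. Half of each culture receives the heat shock. Crucially, she fixes before pelleting, using 1% formaldehyde for 10 minutes at each culture's temperature. After quenching with 0.27 M glycine, she lyses, sonicates, saves 2% as input and precipitates with anti-FLAG agarose. She then washes, elutes, reverses the crosslinks and purifies DNA for qPCR. Percent input is approximately 2 × 2^(Ct_input − Ct_IP).

The HSP104 signal should rise with heat and exceed both the intergenic region and the heated empty-vector sample, since heavy transcription creates ChIP background. Enzyme occupancy is indirect evidence, and the advantage over DRIP has had little testing, so running both assays is informative.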